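Citrate gold nanoparticles fail to attach to at least some negatively charged liposomes, even when the membrane carries thiols. With DOPC vesicles containing 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid, roughly 12 nm gold stays free, whereas it attaches once the vesicles are made positive. Simply mixing and trusting the thiols can leave you with an unbound mixture.

**Why does simple mixing fail?**

The negative membrane repels the negative gold, and DPSH's own phosphate contributes to that charge. Charge reversal is not needed everywhere: DPSH vesicles leave wash-resistant lipid on citrate-free gold films without it. Whether neutral vesicles, added salt or cationic gold would suffice is unproven.

**How do I attach the gold?**

In 10 mM Tris, extrude vesicles of 63% DOPC, 25% of the cationic lipid DOTAP, 10% DPSH and 2% fluorescent lipid by mass through 100 nm pores. Add 100 µL at 3 mg/mL to 220 µL of citrate gold (about 1 mM gold atoms), and stir at 350 rpm for 2 h at room temperature. Coverage looks uneven in dried electron microscopy samples, and the product stays positive.

Alternatively, acidify DOTAP-free DPSH vesicles (9 mg/mL) with 1 M HCl until their zeta potential is positive. Add them in 50 µL portions every 3 min, using 100 µL per 220 µL of gold. Stir for 2 h, then dialyze overnight against 1 L of 10 mM Tris at 6 °C. The acidity (pH 2.3) aggregates gold when vesicles are absent, and evidence of attachment by this route rests mainly on light scattering.

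**Is the attachment covalent?**

Gold–sulfur bonds are the likely anchor, but DOTAP could hold gold electrostatically, and acid could make gold stick without thiols. Include a thiol-free vesicle control before claiming covalent attachment.

**How do I check my own formulation?**

Plan on making negative vesicles positive. With other lipids or gold sizes, mix a small unmodified batch for 2 h and compare its dynamic light scattering with each component alone. Use the Z-average diameter, because the main peak can grow even when attachment fails. If the Z-average exceeds that of bare vesicles (by roughly 15–45 nm for 12 nm gold), with polydispersity near 0.2 or below and no free-gold peak, confirm a plasmon red shift and keep simple mixing. If gold stays free, try 25% DOTAP at the same lipid-to-gold ratio and look for those signs again.

**Which route should I choose?**

Use DOTAP for one-step attachment if you can accept a positive product. Otherwise, acidify and dialyze.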